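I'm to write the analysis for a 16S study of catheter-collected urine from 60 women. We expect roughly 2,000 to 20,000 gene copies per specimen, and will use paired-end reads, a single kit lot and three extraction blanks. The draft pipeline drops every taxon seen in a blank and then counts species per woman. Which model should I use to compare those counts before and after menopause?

Before choosing a model, I need to know what is being counted. The pipeline treats background as a fixed list that a few controls can exhaust. But anything averaging a molecule or less per aliquot is dealt out unevenly, and when there are many such things, each new tube gets a different hand.

Most reagent contaminants are that rare. Plenty will miss all three blanks and still reach some urine reactions, where I would score them as residents. They'll be most visible where load is lowest, so a difference in load between groups could masquerade as a difference in richness. I can't take absence from the blanks as proof of origin.

I'll ask for one blank to be split into five before PCR, to see whether a dominant contaminant is shared. If it is, my script will remove clusters under 50 reads, collect each blank's five leading contaminants, and record the largest abundance among them in each specimen. Taxa above that value count as present. Taxa below 20% of it are dropped. Intermediate ones are flagged as likely if no blank has them, and enter only a sensitivity analysis.

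A negative binomial model can then be tried on the accepted counts. Low-load specimens lacking a consistent reference contaminant must first go back for replicate PCRs, and will contribute only reproducible taxa that the controls don't explain.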